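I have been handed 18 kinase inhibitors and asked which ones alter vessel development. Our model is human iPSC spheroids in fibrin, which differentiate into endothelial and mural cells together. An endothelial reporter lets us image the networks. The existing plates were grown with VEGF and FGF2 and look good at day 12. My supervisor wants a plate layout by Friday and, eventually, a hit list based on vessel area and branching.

My first thought is to lower VEGF until the assay becomes sensitive. But these cultures can build networks without added factors, probably by making their own, so there may be no half-maximal dose to find. Supplements mainly change the route: vessels sprout outward with them and begin inside the spheroids without them. An inhibitor can wipe out vessels in one medium and spare them in the other. All 18 therefore need testing in both.

My base will be serum-free Advanced DMEM/F12 with GlutaMAX, 60 µg/mL ascorbic acid and 5 µg/mL aprotinin to preserve the fibrin. I will embed 10–30 small spheroids per 25 µL gel, give 6 µM CHIR99021 on days 0–2, and remove it so that endothelium can differentiate.

On days 2–12, each inhibitor goes into plain base and into base with 50 ng/mL VEGF and 20 ng/mL FGF2, refreshed every three days. Both conditions share a plate, and each gets vehicle wells. I will pilot continued CHIR99021, which should inhibit both, and 20 µM DAPT, which should eliminate vessels only with supplements.

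I will image sprouting around day 6 and networks on days 12–14. I need area, branch count and mean length, with diameter estimated as area/(count × mean length). Sheets, rounded cells and absent endothelium get separate scores, because fluorescence need not mean vessels.

Each effect is measured against vehicle in its own medium, with a threshold based on that medium's control variability. A hit in either counts. Before calling it medium-dependent, I will test the compound-by-medium interaction across independent differentiations.

Support for this design is narrow and does not extend to 96-well plates. I should first check that our line makes networks both ways and sprouts more with supplements. If basal networks fail, I will try the lowest supplementation that sustains them.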